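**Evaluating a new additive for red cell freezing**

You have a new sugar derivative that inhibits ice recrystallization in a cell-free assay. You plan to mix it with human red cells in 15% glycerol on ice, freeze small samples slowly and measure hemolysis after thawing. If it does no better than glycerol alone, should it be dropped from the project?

A quick verdict of "inactive" could blame the compound for its handling. The inhibitor β-PMP-Glc, at 110 mM, loses its benefit with immediate freezing or brief icing, yet after 5–10 minutes at room temperature it preserves about half the cells, against glycerol's third. Your compound's requirements are unknown.

Divide one batch into replicates with and without it. Freeze sets at once, after 10 minutes on ice and after 10 minutes at room temperature. Switch to warm incubation if it increases protection, and stay with ice if protection is the same everywhere. If no set outperforms its control, test doses on both sides of the present one.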